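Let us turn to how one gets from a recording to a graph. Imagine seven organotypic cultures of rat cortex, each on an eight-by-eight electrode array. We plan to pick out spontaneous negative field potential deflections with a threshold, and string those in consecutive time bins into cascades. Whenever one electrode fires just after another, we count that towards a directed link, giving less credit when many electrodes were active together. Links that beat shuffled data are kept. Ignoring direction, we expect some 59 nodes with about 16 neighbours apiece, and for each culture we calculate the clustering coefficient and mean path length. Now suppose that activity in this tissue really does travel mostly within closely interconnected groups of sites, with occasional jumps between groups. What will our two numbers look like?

We need a baseline first, since in so small a network some neighbours will be linked by chance. With 16 partners out of a possible 58, random wiring gives a clustering coefficient near 0.28 and a mean path length near 1.7. Chance could only swamp the structure if the density approached one, and we are far short of that. Travel within groups will close many extra triangles, while the occasional jumps will keep most sites within two steps of each other. We should therefore find a small-world pattern, with clustering well above chance, at roughly 0.5 to 0.7, and a path length only slightly above random, at roughly 1.8 to 2.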